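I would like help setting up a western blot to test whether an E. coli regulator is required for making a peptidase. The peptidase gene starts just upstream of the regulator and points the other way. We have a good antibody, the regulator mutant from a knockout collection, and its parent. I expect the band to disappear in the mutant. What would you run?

The natural first move is to blot mutant and parent side by side. However, the deletion could include the peptidase's promoter and start codon, which would very likely erase the band regardless of regulation.

Sequence both cassette junctions first, and check the missing stretch on both strands. If it enters the peptidase gene or its control region, report that mutant as a combined disruption and make a smaller deletion within the regulator, preserving the intergenic DNA. Run the deciding blot on a mutant with a verified, intact peptidase locus, beside the parent and a cassette control.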